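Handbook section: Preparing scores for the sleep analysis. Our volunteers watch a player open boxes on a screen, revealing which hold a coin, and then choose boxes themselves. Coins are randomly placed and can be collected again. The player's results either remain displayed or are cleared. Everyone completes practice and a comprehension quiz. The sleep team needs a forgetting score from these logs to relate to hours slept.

1. Count skipped coins (M) and reopened empty boxes (F) per person, because totals conceal different behaviours.

2. Flag exact reproductions of demonstrations containing empty boxes. Clearing the screen can lead a minority to copy everything, even after passing the quiz. They retain every location yet score as forgetful. Also flag complete avoidance of demonstrations containing coins.

3. Classify anyone showing either pattern on at least half their eligible trials, and compare prevalence between conditions. This step matters most, since an apparent link between sleep and memory could otherwise reflect who copies. Try other cutoffs too.

4. Plot errors against coins demonstrated. Copying errors vanish after perfect demonstrations, whereas forgotten coins still cause omissions.

5. Compute expected loss as (1−p)M + pF, where p is the chance that an undemonstrated box pays. Supply the condition gap and sleep association with and without copiers. Label that split descriptive, because condition affects who copies.

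6. Before naming the score "forgetting", test location and outcome recall separately and ask about aims. Choices cannot show why someone copied.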